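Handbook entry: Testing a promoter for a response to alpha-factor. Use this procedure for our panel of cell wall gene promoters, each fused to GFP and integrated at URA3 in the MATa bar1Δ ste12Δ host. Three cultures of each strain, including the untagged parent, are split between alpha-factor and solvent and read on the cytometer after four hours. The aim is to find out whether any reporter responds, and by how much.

1. Check the genotype. Pheromone can raise reporter protein per cell severalfold regardless of promoter, which calls for side scatter normalization and constitutive controls. That boost requires Ste12, which this host lacks, so the ordinary ratio is appropriate.
2. Subtract the matching untagged parent's median from each sample's median, because autofluorescence compresses fold changes.
3. Divide treated by untreated fluorescence within each culture, so that each has its own baseline.
4. Report the ratios with their spread, because only a reproducible departure from one counts as a response.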